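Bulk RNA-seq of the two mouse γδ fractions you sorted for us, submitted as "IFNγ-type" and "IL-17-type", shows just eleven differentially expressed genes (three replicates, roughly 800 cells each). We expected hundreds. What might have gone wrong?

I'd first suspect that the fractions overlapped, since these subsets normally differ enormously. Check each sample for Rorc, Il23r, Sox13 and Ccr6 against Cd27, Tbx21 and Eomes.

If both fractions look alike in good libraries, we should review my gates, any purity records and your mouse strain. NK1.1 favours IFNγ-biased cells in C57BL/6J but IL-17-biased cells in FVB/n, so if I used it on FVB/n, both tubes could be largely IL-17-type.

If the markers separate cleanly but one pair is reversed, suspect a label swap, and confirm it before reanalysing. If they trend correctly but erratically, with few detected genes and high duplication, the low input probably cost you power. Excluding a failed library and including sort day in the model may rescue that.

For a repeat, I'd sort CD27-positive CD45RB-high against CD27-negative CD44-high cells regardless of NK1.1, check purity, and collect a few thousand directly into lysis buffer, with four or five replicates.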